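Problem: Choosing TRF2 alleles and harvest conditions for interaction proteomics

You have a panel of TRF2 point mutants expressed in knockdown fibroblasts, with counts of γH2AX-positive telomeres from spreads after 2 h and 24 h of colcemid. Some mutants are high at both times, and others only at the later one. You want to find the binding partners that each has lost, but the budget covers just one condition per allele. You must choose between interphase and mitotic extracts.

Most people would first assign mutants that are high at 2 h to interphase extracts, reserving mitotic extracts for those with a large rise by 24 h. This relies on mitotic deprotection taking about four hours to start. A single TRF2 substitution can apparently bring it forward, so the whole 2 h excess may be mitotic. You could then spend the budget on the stage at which the mutant protects telomeres normally.

Remedy: Count interphase foci for every allele before booking any samples.

1. Grow the mutants beside control, knockdown plus vector and wild-type rescue lines.

2. Fix untreated cells, and prepare spreads after 2 h and 24 h in 100 ng/mL colcemid. Score 45 nuclei, 15 metaphases and 30 metaphases, respectively, per line in each of three biological replicates.

3. Make sure nuclear telomere foci rise with knockdown and fall with wild-type rescue. If they do not, repair the assay before trusting a negative.

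4. Subtract the wild-type rescue mean from the mutant mean for each assay and replicate. Keep nuclear and spread counts apart, as they detect foci and resolve sisters differently.

5. Send alleles with a nuclear excess for interphase extracts, remembering that they could have a mitotic defect too.

6. Send alleles with normal nuclei and a 2 h excess for mitotic extracts. Their pattern indicates accelerated deprotection, and the later rise understates it.

7. Use prolonged arrest for alleles with an excess only at 24 h. Compare them with control cells first, because overexpressed wild-type TRF2 suppresses the normal arrest response and the mutant may merely permit it.

8. At phospho-sites, examine both alanine and aspartate versions. Opposing effects support phosphoregulation, whereas a shared defect may reflect intolerance of either change.

Caution: Early onset has been inferred from fixed human fibroblasts expressing ectopic Ser62 mutants. A short late-G2 defect could escape unstaged counts and would change your harvest, so check the alleles in step 6 with G2 scoring and shorter arrests.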